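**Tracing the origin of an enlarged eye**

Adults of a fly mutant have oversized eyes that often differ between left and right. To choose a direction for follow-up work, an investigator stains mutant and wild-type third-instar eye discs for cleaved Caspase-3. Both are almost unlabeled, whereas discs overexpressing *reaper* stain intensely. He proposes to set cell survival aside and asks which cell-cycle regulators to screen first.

The wild-type discs are already blank, leaving no room to detect a decrease in death. Forced *reaper* expression shows only that the antibody detects induced apoptosis. It may still miss normal progenitor death, whose loss could enlarge eyes. Before screening, stain both genotypes with anti-cleaved Dcp-1 at 1:200. Using one threshold, compare positive pixels divided by total pixels in the eye field ahead of the furrow. Inspect the wild type first, because only some laboratories find a band there, for unknown reasons. If it stays blank, altered survival remains unresolved.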